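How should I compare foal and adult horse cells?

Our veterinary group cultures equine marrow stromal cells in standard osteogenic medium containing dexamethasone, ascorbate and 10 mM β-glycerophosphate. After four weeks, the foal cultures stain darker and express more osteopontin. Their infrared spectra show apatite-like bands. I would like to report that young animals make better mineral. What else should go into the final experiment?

Best answer: Switch to sodium phosphate at pH 7.4, starting around 3 mM. Phosphate liberated from β-glycerophosphate depends on each animal's enzyme activity, time in culture and feeding. Because phosphate itself alters osteopontin, your foal cells may simply be getting more.

Next, run colorimetric calcium and phosphate assays on acid extracts of Tris-washed layers. Molar Ca:P far below 1.63 points to precipitation, even with convincing spectra.

That dose comes from human cells, and reports conflict, so titrate it for horses and check that phosphate holds steady in used medium.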